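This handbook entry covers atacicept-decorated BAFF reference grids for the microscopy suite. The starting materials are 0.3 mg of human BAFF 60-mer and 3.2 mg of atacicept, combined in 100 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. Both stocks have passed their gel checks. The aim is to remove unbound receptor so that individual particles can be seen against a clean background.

1. Chill and rewarm 5 µl. Clearing shows that the cold precipitate is not permanently crosslinked.
2. If it clears, ice the remainder for one hour, spin at 4°C and save the pellet. It holds nearly all the complex, so the customary supernatant injection would miss your sample.
3. Resuspend in the same buffer at room temperature, because warming releases intact, coated particles.
4. Perform size exclusion entirely at room temperature and collect the early peak. A cold column or iced collection tubes could precipitate the complex again.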